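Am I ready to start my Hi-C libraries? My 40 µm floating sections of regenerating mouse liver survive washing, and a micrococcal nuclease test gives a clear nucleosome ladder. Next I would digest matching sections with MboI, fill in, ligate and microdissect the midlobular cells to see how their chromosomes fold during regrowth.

Calling that ladder a pass would send poorly digested material into your libraries. It supports your fixation, but micrococcal nuclease works at thicknesses where MboI struggles. Recut at about 10 µm. Fragility is manageable, because liver given 1% paraformaldehyde for four hours at 17°C holds together at 8–10 µm, even during an hour at 65°C in 1.2% SDS. The exact limit has little testing behind it, so run MboI digests of your old and new sections side by side, and proceed once the DNA drops to a shorter smear.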